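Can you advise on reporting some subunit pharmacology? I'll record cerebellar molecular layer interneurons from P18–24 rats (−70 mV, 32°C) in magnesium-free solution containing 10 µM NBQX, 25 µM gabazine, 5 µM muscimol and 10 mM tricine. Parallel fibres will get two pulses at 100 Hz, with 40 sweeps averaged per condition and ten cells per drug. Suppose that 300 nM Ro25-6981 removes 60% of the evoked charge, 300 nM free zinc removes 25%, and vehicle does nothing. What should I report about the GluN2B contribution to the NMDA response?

The obvious reading is that GluN2B-containing receptors carry most of the response, since 300 nM Ro25-6981 is selective for them and the stable vehicle recordings argue against rundown.

That would be undone if Ro25-6981 mainly reduced glutamate release by blocking presynaptic NMDA receptors. However, granule cells have largely lost GluN2B by this age, and two pulses 10 ms apart give autoreceptors little opportunity to influence release, so this is an unlikely source of a 60% loss. The zinc result also fits. At 300 nM, zinc would remove roughly 70% of a pure GluN1/GluN2A response, and it weakly inhibits GluN2B receptors too, so its 25% effect should not be read as a GluN2A share. Ro25-6981 blocks incompletely, particularly at triheteromeric receptors, which makes 60% a conservative estimate.

Report both inhibitions with their confidence intervals across cells, and conclude that GluN2B-containing receptors carry most of the evoked NMDA charge, roughly 60% or more under these conditions.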